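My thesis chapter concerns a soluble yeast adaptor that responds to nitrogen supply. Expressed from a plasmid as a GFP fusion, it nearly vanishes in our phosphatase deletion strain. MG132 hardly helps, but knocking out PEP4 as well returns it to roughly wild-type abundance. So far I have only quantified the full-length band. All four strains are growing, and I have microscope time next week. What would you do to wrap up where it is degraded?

Use the microscope first, because the location of the rescued adaptor largely decides your conclusion. Even near-complete rescue can occur with no sign of vacuolar entry. Without Pep4, amino acid pools and TORC1 signaling may shift, removing a phosphorylation that marks the protein for destruction. That mechanism has not been tested, and its frequency is unknown, so check your own strains as follows.

1. Stain wild type, the phosphatase mutant, pep4Δ and the double mutant with CMAC. Quantify vacuolar and cytoplasmic GFP separately. If the adaptor is a direct substrate, it should accumulate within the double mutant's vacuoles.

2. Look for delivery in the phosphatase single mutant. GFP withstands vacuolar proteases, so expect a glowing lumen and a band around 27 kDa on an uncropped blot. Calculate free GFP / (free GFP + full-length fusion), which should exceed the wild-type value and drop without Pep4. Include an endocytosed transporter, such as Can1-GFP, as a positive control.

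3. Run extracts from every strain with and without lambda phosphatase. If the rescued adaptor migrates faster and treatment erases the difference, PEP4 deletion has reduced its phosphorylation and may be acting upstream.

4. Plot fluorescence cell by cell for independent cultures. A blot can conceal rescue confined to a subpopulation.

5. Verify that your MG132 treatment stabilizes a known proteasome substrate. Then perform a cycloheximide chase in the double mutant. Continued decay suggests another route, which you can probe by adding MG132 to that strain. Compare untreated levels too, since cycloheximide activates TORC1.

If rescue comes with vacuolar accumulation and Pep4-dependent GFP release, claim vacuolar degradation. If the adaptor is cytoplasmic, say that its loss depends on vacuolar protease function, possibly indirectly, and that the site is unresolved. For now, your draft can say that loss requires Pep4, consistent with either digestion in the vacuole or an indirect effect on stability.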